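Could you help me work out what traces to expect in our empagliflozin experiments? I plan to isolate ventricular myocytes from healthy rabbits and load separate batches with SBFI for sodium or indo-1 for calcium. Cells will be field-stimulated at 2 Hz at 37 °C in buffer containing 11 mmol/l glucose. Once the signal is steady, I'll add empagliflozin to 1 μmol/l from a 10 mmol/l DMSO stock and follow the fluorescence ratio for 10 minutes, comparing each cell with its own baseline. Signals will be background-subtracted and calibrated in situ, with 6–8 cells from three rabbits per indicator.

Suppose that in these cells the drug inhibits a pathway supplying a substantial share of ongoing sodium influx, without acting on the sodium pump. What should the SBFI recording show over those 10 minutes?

I start from the steady baseline, where sodium entry matches extrusion. If the drug removes a substantial share of entry while the pump keeps working, intracellular sodium must fall. Pumping then slows as sodium drops, bringing the cell towards a new, lower balance.

I wonder whether ten minutes is long enough to see that. In paced rabbit myocytes, I would roughly estimate sodium at 5 to 10 mmol/l and influx at 1 to 2 mmol/l per minute. Losing a quarter to a third of that influx gives an initial fall of a few tenths of a mmol/l per minute. Turnover would need to be several times slower to hide the change, and other entry routes are unlikely to compensate fully, since the inward sodium gradient changes only modestly.

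I also consider whether something else could move the ratio. The final DMSO concentration is only 0.01%, and ratioing largely cancels dye loss. If the inhibited pathway is sodium-hydrogen exchange, acidification could affect SBFI, but the small pH shift likely in healthy cells without an acid load should alter the apparent size of the response only modestly.

I therefore expect the conventional 340/380 SBFI ratio, and the calibrated sodium concentration, to decline smoothly, beginning within the first minute or two and flattening towards a lower level by around ten minutes. My rough estimate is a drop of 1 to 3 mmol/l, depending on the share of influx blocked. The trace may not have fully levelled off by the end, and it should show no resolvable beat-to-beat transients.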